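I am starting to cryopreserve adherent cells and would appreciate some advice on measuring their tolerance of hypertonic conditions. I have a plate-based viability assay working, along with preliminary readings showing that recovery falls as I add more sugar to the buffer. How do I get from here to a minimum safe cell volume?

Your most useful next move is to run a salt series alongside a fresh sugar series. Apparent tolerance can change with the solute, and avoiding extra ions does not guarantee that you are measuring volume alone. For endothelial monolayers, sucrose can actually be more injurious than NaCl at the same calculated osmolality. Experience elsewhere is mixed, so treat that ordering as something to test.

Bring portions of one isotonic buffer to matching levels between 500 and 4000 mOsm/kg with each solute. Measure those levels, because concentrated sucrose exceeds its ideal osmolality and could create part of the gap.

Assay the wells, treat for 15 minutes, wash back to isotonic, and assay after a day's culture. Express each well's fold change relative to isotonic controls washed the same way.

If the responses coincide, shrinkage is a reasonable explanation. If they differ, recheck the solutions and look for lifted cells. Either way, adopt an osmolality tolerated in both, and divide the isotonic value by it to obtain your minimum osmotically active volume fraction. Finally, validate it through cryoprotectant loading and removal.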